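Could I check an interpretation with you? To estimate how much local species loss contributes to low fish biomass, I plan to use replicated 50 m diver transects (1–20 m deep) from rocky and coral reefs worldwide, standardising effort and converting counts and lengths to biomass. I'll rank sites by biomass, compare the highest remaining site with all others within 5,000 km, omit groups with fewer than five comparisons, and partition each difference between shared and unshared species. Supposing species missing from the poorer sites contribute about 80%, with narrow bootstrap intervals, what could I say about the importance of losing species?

Consider how a fish at your reference site reaches the final number. It is counted, converted to biomass and classed as shared or unshared according to whether its species was recorded at the other site. It becomes a loss whether that species disappeared, was overlooked or never lived in the region.

The last route matters most, because 5,000 km spans about 45 degrees of latitude and can pair coral reefs with temperate rocky reefs that share almost no species. Nearly all the reference biomass then goes into losses, the other site's fish become gains, and little remains for the shared term. Even if fishing had thinned every population at the poorer site without eliminating any, the partition would point to missing species. Natural turnover could readily supply your whole 80%, and narrow intervals would only show that it does so consistently.

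Transects also miss species where fish are sparse, which moves some reduced abundance into apparent loss. That pushes in the same direction, though it is probably secondary at this distance.

You could therefore say that much of the biomass at the best sites belongs to species unrecorded at the comparison sites, but you could not say that local species loss causes 80% of the deficit. I would restrict comparisons to the same ecoregion, reef type and similar depth, within roughly 100 km or less, then plot species overlap and the loss share against radius, reporting gains alongside losses. I would expect the share to fall as the radius shrinks. Whatever persists reflects local absence, and showing actual loss would take historical records or repeated surveys.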